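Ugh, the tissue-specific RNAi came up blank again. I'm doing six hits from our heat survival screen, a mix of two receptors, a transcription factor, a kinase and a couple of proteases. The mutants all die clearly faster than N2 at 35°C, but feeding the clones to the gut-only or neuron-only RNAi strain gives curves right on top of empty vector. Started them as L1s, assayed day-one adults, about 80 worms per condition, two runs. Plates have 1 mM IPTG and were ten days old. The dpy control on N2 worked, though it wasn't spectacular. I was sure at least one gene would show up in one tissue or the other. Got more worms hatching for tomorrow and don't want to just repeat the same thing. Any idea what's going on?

My best bet is weak knockdown. A middling dpy result in N2 suggests the feeding is underperforming, and tissue-restricted strains often respond less well, especially in neurons. You also haven't said that these clones reproduce the mutant phenotype in whole animals. Until they do, the tissue blanks tell you little.

Use tomorrow's worms to test that. Feed all six clones to N2, or to a neuron-sensitised strain such as TU3335 for neuronal candidates, with the mutants alongside. Use fresh plates with 1 mM IPTG and carbenicillin, or top up the old ones with fresh IPTG today. Seed concentrated bacteria from a 6 to 8 hour culture, induce overnight at room temperature, and sequence the inserts. If only the tissue strains are hatching, check them with elt-2 for gut and unc-13 or snb-1 for neurons.

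Next, starting at L1 may leave enough maternal or stable protein, and kinases and proteases can work at low levels. Keep some worms on RNAi and assay their progeny. Also compare each strain's empty vector curve with N2, and score around the time when the mutants differ most, since a shifted baseline can hide a partial effect. Keep plates in a single layer at 35°C, because stacks warm unevenly.

If whole-animal RNAi and the tissue controls both work, the genes probably act elsewhere, such as hypodermis or muscle, or either tissue is enough on its own. If whole-animal RNAi stays blank, check knockdown by qPCR and confirm the mutant with a second allele or genomic rescue.

Your fallback is tissue-specific rescue in the mutants, using ges-1, rab-3, dpy-7 and myo-3 promoters, or auxin degradation to test where each gene is needed. I'd go straight there for anything that looks neuronal in CeNGEN.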